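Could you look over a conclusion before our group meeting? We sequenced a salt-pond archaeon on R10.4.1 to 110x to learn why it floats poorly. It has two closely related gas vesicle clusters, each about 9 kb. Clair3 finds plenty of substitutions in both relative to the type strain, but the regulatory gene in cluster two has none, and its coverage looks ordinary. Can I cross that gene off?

Crossing it off could discard a mutated gene. Long, variant-rich duplicates can trade reads during mapping, leaving coverage ordinary while diluting real SNPs until Clair3 and most other callers omit them.

Count bases throughout both clusters, looking for mixtures above single-copy noise. Run Medaka with your basecaller's model; it may recover missing calls, although support for that is limited. Above all, build each cluster's consensus from reads extending well into unique neighbouring DNA. Once the mixtures disappear, compare each with the type strain. Until then, tell your group the gene is unresolved.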